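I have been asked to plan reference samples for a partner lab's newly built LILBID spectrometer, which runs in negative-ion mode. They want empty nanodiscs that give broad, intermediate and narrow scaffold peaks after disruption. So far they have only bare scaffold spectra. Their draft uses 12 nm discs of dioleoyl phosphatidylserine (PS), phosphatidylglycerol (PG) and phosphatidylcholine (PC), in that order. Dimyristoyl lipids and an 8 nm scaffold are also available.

Scaffolds released in LILBID keep about the same number of dioleoyl lipids whether the headgroup is PC, PG or PS. The draft seems to count on stronger polar bonding without water, but it would probably give three matching peaks. The scaffold mainly contacts tails, which is a plausible though untested reason.

I should build the series around chains and disc size. Dioleoyl PG in 12 nm discs will be my broad reference, at around twenty lipids. Dimyristoyl PG should give a little over half that, and putting it in 8 nm discs should remove several more. I cannot get the same chain effect with PC, which stays high.

First I will check each preparation by size exclusion, since badly assembled discs could pass for low retention. Scaffold trimers or tetramers in the spectra would also worry me.

Next I will measure in 50 mM ammonium acetate near pH 7, increasing the laser energy until monomers with resolved adducts appear. That setting then stays fixed. I need to find it on their machine, because another instrument's energies may not transfer.

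After converting to a mass scale, I will take full widths at half maximum and calculate N = (width with lipids − width of the matching bare scaffold) / lipid mass. N describes spread. If they want a true mean, I will divide the centroid shift by the lipid mass and label it separately, as the two need not agree.

Then I will compare with the resolved adduct peaks, calling anything within two lipids a tie unless replicates separate it.

My expectations rest on one instrument and lack error estimates, so we must confirm the order locally. I also cannot say whether shortness or saturation matters for PG, since both change together. If they later use these lipids with a membrane protein, they will need to check its activity.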